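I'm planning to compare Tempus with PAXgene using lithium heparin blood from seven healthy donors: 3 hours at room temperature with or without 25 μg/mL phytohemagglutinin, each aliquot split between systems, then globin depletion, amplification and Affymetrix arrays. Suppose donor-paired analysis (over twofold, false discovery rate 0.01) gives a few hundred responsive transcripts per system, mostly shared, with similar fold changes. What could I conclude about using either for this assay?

Both systems were designed for fresh whole blood drawn straight into reagent, relying on prompt lysis at a set blood-to-reagent ratio. Your samples are still whole blood and should lyse normally at those ratios, but they will have spent three hours in heparin.

That exposure could shift some transcripts. However, stimulated and unstimulated aliquots share it, and you split them between systems only afterwards. To confound the comparison, it would have to alter the measured response differently in each system, and your similar fold changes argue against any large effect of that kind. Heparin carryover can also inhibit reverse transcription, but extraction and subsequent cleanups should reduce it, and serious inhibition would show up as poor amplification yields and weak arrays.

You could reasonably conclude that either system is suitable for detecting the strong phytohemagglutinin response in this heparinized-blood assay, and choose on cost, yield and handling. Transcripts found by only one system will often just straddle your cutoffs. Keep to one system within a study, because matching fold changes don't guarantee matching absolute intensities. The conclusion covers this stimulation assay and doesn't establish equivalence for subtle changes or direct-draw baseline profiles.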